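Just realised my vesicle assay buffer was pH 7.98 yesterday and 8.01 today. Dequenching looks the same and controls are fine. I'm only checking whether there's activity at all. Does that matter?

No, that doesn't matter. A difference of 0.03 pH units is about the normal calibration variation of a bench meter, and it won't change a yes-or-no call on activity. With matching dequenching and good controls, you can use both days' results. Note the two readings and carry on.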